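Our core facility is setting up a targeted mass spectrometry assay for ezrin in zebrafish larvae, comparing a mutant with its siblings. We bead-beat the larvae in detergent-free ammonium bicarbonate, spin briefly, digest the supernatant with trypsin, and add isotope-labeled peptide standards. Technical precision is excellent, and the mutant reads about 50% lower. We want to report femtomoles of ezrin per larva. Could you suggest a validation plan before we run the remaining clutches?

Take a sample before the spin and solubilize all of it. That is the sample that gives ezrin per larva. Your standards correct for instrument response, but they cannot account for ezrin discarded with membranes and cytoskeleton. If more sediments in the mutant, you can get a very precise twofold difference between larvae containing identical amounts.

Heat the uncleared aliquot in SDS, then use a cleanup and digestion protocol that removes the detergent. Spin the remaining homogenate as before and resuspend the pellet to match the supernatant's volume. Process equal volumes of both by the same SDS protocol, adding equal amounts of standard. Do not equalize their peptide masses, which would distort the split.

Confirm that the amounts in pellet (P) and supernatant (S) sum to about the equivalent uncleared amount. Compare p = P/(P + S) between genotypes across independent clutches, checking that bead-beating disrupted both equally.

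Report abundance from the uncleared samples and any shift in p separately. Supernatants alone give a valid genotype ratio if p is equal, but amounts per larva only if p is negligible.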